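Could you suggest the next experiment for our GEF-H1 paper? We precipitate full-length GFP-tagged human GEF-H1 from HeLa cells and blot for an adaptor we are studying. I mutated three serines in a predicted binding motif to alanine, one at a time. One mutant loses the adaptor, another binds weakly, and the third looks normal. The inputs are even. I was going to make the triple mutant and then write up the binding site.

Hold off on the triple and put each existing mutation on an S886A background. Phosphorylation at S886 keeps GEF-H1 inactive on microtubules, and distant substitutions can increase it. S399A loses IKKε binding this way, although S399 is dispensable for that interaction. Even inputs cannot exclude this.

1. Check the site's number in your isoform, then assemble eight constructs: wild type, S886A, three singles and three doubles.
2. Precipitate them in parallel and blot for GFP, adaptor and phospho-S886. S886A should give no phospho signal.
3. Express adaptor and phosphorylation per unit of precipitated GFP. Judge singles against wild type and doubles against S886A, which may itself bind more.
4. Read increased phosphorylation plus restored binding as probable regulation. Incomplete rescue allows both roles, while no rescue suggests a contact or misfolding.
5. Test a second partner for selectivity, and assay signalling separately, because binding can return without it.

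The evidence for this effect is largely qualitative and comes from overexpression, so let your panel decide. Even if all three serines prove dispensable, other residues in the motif may bind the adaptor.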